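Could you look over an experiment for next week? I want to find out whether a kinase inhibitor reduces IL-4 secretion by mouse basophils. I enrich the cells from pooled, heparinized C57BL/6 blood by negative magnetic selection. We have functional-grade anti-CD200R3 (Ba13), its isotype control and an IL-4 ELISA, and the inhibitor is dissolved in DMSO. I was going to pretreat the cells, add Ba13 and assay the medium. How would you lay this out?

Keep Ba13 as your stimulus, and pair it with isotype wells at every inhibitor concentration, including vehicle alone. Those pairs let you separate a change in triggered secretion from a change in background.

I would advise differently for unsorted lung digests. In that material, 1 µg/mL Ba13 can leave IL-4, oncostatin M and LIF unchanged, so the better choice is anti-FcεRIα (MAR-1, 1 µg/mL), with a 3-hour collection to catch LIF. Even there, reports are mixed and the choice should be checked locally. Your cells come from blood without tissue digestion, so that concern gives you no reason to redesign.

1. Count the enriched cells and measure the basophil fraction on a spare aliquot by flow cytometry. Keep staining antibodies away from the cells you will culture.
2. Run the small pilot you would for any new assay. Titrate Ba13 around the supplier's suggested concentration, and pick a dose and incubation time that put IL-4 clearly above isotype and within the standard curve.
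3. Distribute equal cell numbers into replicate wells in medium with serum. Use small volumes, since blood basophils are scarce.
4. Pretreat with an inhibitor dilution series for about 30 minutes at 37°C, holding DMSO constant throughout.
5. Add Ba13 or the same concentration of isotype. Leave a few wells without antibody.
6. At your chosen time, spin the plate and remove the supernatants for ELISA. Check viability in the pellets, because a toxic compound also lowers secretion.
7. Subtract the matching isotype value from each Ba13 value. Calculate percent inhibition as 100 × (1 − net IL-4 with inhibitor ÷ net IL-4 with vehicle).
8. Repeat with independent blood pools, treating each pool as one biological replicate.

If IL-4 falls with dose while viability holds, you can report that the compound inhibits CD200R3-triggered release.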